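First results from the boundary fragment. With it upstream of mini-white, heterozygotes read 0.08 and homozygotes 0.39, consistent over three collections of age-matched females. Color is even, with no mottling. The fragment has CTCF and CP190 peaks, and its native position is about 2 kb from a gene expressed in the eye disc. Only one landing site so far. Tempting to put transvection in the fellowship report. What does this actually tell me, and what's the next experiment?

Your homozygotes make about five times the pigment of hets, but mini-white alone can do that at some landing sites, and pigment needn't track transcription linearly. So this doesn't yet show that pairing or your fragment is responsible. The CTCF and CP190 peaks make the fragment a reasonable candidate, though it could also carry an eye enhancer from the neighboring gene.

Next, measure hets and homozygotes of mini-white without the fragment at the same landing site, using empty vector or a flip-out. Raise them alongside your line and subtract a white-eyed extract, since a small background error matters at 0.08. If the control also rises about fivefold, the site or reporter explains your result. If it rises clearly more, your fragment may actually be silencing in homozygotes. If it only doubles, the fragment is contributing to the increase.

In that last case, insert the construct and its control at a second site and compare two paired copies with one copy at each site. Transvection predicts that the unpaired combination gives roughly the sum of the two hets while paired copies exceed it. Checking white RNA in pupal heads would address pigment nonlinearity, and an enhancer on one homolog activating a reporter on the other would be the direct demonstration.

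For the report, I'd write: "Homozygotes show greater than additive reporter output at one landing site, and we are testing whether this depends on the fragment and on pairing."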